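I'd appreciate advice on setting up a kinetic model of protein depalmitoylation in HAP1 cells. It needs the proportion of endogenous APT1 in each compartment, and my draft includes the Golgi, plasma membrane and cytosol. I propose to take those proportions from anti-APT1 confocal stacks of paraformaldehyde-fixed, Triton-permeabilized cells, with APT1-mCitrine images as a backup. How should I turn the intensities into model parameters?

Most people would divide each compartment's intensity by the whole-cell total, but here that could model background and omit a major pool. Triton staining can miss endogenous APT1, and retrieval with SDS and heat shows mainly mitochondrial staining in HAP1 cells. Your backup won't help, as its Golgi and plasma membrane distribution is produced by mCitrine.

The picture varies from lab to lab, so establish your compartments first. Stain control and APT1-depleted cells, with a mitochondrial marker, after either Triton or retrieval. For the latter, cover fixed, quenched cells with 5% SDS in 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes. Heat at 95°C for 5 minutes, then wash and block. Choose retrieval if it is the only route to signal that depletion eliminates.

Retrieval could exaggerate the mitochondrial share, so get your numbers by blotting subcellular fractions, including mitochondria, with organelle markers. Load equal cell equivalents, because equal protein loading measures only enrichment. Divide each fraction's APT1 signal by the sum across fractions, and build the model on those shares.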